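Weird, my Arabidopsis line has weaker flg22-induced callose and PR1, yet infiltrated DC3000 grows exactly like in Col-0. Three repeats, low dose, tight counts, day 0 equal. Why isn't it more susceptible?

Most likely, DC3000 already suppresses the responses your line has lost. Its effectors and coronatine dampen callose and salicylic acid signaling in Col-0, even after infiltration, so a partial defect may give it little extra advantage. Callose and PR1 are also markers rather than requirements for resistance, and other defenses can compensate. I'd believe your counts, but they only show equal growth of this strain.

I'd first infiltrate a coronatine-deficient mutant alongside its DC3000 parent at OD 0.0002, using leaves of matched age, and count on days zero and two. Extra growth in your line with only the mutant would indicate a defect that DC3000 masks. This masking doesn't occur everywhere, so check it by testing the genotype by strain interaction.

Next, test flg22 protection. Infiltrate 1 µM flg22 or water, challenge the same leaves 24 hours later with DC3000 at about OD 0.0002, and count after two days. Col-0 usually gains one to two logs of protection, so a smaller gain in your line would show that the defect matters. Include fls2 as a control, and test the genotype by treatment interaction.

Alongside that, infiltrate a hrcC mutant, which can't deliver effectors and can reveal weak basal immunity, although differences are often small. It's also worth spraying DC3000 or the coronatine-deficient strain, because infiltration bypasses stomatal defense, and even fls2 often looks normal by syringe.

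If all of those match Col-0, check the flg22 ROS burst and MAPK activation to place the defect. Normal early responses would point to a downstream branch, and you can reasonably report reduced flg22 outputs without a measurable loss of resistance.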